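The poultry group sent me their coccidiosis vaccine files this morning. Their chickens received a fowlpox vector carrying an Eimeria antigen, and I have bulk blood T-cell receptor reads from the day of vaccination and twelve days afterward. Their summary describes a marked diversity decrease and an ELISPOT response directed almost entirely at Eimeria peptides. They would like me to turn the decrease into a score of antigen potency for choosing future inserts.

What score would a vector with no insert get? It could score almost as well as the vaccine, which would make the ranking useless. Diversity falls when clones expand against any part of the preparation, while ELISPOT sees only one cytokine from cells offered the right stimulus. The evidence behind my worry is narrow and comes from mice, so we need to check in birds.

I will ask for a run with vaccine and empty fowlpox side by side, prepared alike and identical in dose, route and schedule, with every bird sequenced on both days. After equalizing read depth, I will use clonotype frequencies p to get D = exp(−Σ p ln p). The antigen's estimated effect is the mean log10(D_after/D_before) in vaccinated birds minus that in controls.

That difference could be near zero even for a good antigen. I should therefore see whether V/J preferences, or the total frequency of clones over 1%, separate the groups beyond bird-to-bird scatter. Today's files show that an Eimeria response exists, but they cannot support a potency score.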